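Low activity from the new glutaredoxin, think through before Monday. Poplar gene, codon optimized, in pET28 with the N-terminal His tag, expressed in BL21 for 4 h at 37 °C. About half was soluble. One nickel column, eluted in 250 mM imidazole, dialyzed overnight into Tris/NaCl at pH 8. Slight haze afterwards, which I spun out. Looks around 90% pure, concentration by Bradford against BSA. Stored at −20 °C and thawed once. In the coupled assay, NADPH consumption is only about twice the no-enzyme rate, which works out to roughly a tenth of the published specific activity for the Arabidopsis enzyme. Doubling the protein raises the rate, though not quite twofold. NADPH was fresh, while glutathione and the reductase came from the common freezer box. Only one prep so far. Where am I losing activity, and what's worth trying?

My first suspect is the assay, given the shared reagents and a signal barely above background. In order:

1. The reductase or glutathione may be tired. I'll test the reductase directly on 1 mM GSSG, then triple it in the assay. A faster rate means coupling is limiting. I'll also make fresh, neutralized GSH.
2. The comparison may be off. I need to match the paper's substrate, GSH concentration and pH, and check the class, since CGFS glutaredoxins are barely active with HED. I also need to subtract the blank, or doubling the enzyme should only give 1.5 times the rate.
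3. The protein may be partly inactive, given the haze and freezing. I'll treat some with 5 mM DTT for 30 minutes, desalt and reassay. Recovery points to oxidation.
4. Bradford may be misleading, though hardly tenfold. I'll cross-check by A280.

On Monday I'll start with the reagents, then run an enzyme series. For HED, that means 1 mM GSH, 0.7 mM HED, 0.2 mM NADPH and about 6 µg/mL reductase at pH 8, preincubated for three minutes before adding glutaredoxin.

If activity stays low, I'll express overnight at 18 °C, desalt promptly, assay fresh and flash-freeze aliquots in 10% glycerol for −80 °C storage. Cleaving the tag comes last.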